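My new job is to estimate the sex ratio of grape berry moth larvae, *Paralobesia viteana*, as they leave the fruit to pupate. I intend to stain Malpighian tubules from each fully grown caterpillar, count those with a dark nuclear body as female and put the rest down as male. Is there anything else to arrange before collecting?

The female's W body does not always enlarge along with its nucleus. In *Lobesia botrana* it is obvious in third instars yet tiny or sometimes invisible in fifth-instar nuclei, perhaps because active W regions hinder clumping. Relatives vary, so my plan could undercount females.

I'll identify about 20 mature larvae of each sex by their gonads and read about 30 nuclei apiece, blind. Clean separation lets me use slides for the survey. With any overlap, I'll try gonad sexing throughout. The first collection goes to this comparison.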